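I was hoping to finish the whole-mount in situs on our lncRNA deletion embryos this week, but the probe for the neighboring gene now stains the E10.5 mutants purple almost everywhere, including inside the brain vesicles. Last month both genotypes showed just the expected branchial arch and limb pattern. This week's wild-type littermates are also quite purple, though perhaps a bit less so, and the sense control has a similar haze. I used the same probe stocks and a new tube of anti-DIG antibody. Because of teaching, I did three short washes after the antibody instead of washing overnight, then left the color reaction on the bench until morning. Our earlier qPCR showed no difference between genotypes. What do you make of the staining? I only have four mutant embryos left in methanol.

This is almost certainly background. The sense control is hazy too, and purple inside the brain vesicles is typical of trapped reagent. I wouldn't read anything into the slightly darker mutants, especially given your qPCR.

The likely causes, in order, are:

1. The short washes left unbound antibody behind. Do at least five one-hour washes in MABT or TBST, then rock overnight at 4°C. A whole weekend is fine.
2. The color reaction ran too long, compounding the problem. Develop in the dark, check every 30 to 60 minutes, and stop all genotypes together. If you have to teach, move the embryos into wash buffer at 4°C, then re-equilibrate in fresh NTMT and resume later.
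3. The new antibody may give more background. Confirm the dilution (usually 1:2,000 to 1:5,000), spin the tube before use, and preabsorb with embryo powder if needed.

Keep the four mutants in methanol at -20°C, where they will last for months, and test on spare wild types first. Run sense, antisense and no-probe embryos with the full washes, adding an old-antibody comparison if any remains. Puncture the forebrain and hindbrain roof with a fine needle so reagents can wash out.

If the pattern comes back clean, run two mutants with stage-matched controls and keep two in reserve. If the no-probe embryo is still purple, titrate the antibody and make fresh substrate and NTMT with 2 mM levamisole. If only the probed embryos are hazy, check the hybridization temperature and remake the stringency washes.

You may also rescue this week's batch. After rinsing in PBT, take them through graded methanol and leave them in 100% until the haze fades, checking often because real signal fades too, then rehydrate. That may reveal the arches and limbs, though I wouldn't use these embryos to compare intensity.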